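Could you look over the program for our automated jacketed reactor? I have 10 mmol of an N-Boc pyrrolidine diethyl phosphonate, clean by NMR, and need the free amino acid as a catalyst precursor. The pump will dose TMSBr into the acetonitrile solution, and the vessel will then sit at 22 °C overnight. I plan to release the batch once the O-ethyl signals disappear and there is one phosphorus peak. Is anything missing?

Those criteria could pass a batch containing N-ethyl amine. Cleavage releases 20 mmol of ethyl bromide while the nitrogen is being unmasked, and even your base-free mixture may lack enough acid to protect it.

Charge 3-mercaptopropyl silica and triethylamine together to trap the bromide, since base alone could increase alkylation. Use 30–40 mmol each of thiol and base, slurried in dry acetonitrile under nitrogen. Dose about 80 mmol of TMSBr slowly at 0 °C, then hold at 22 °C until LC-MS of quenched samples shows full deprotection.

Filter, rinse with acetonitrile and concentrate. Hydrolyze for an hour in aqueous methanol, add an aqueous methanol wash of the silica, and desalt by ion exchange. Only then examine any material 28 mass units heavy by proton NMR. Methylene signals near 3.2 ppm suggest N-ethylation, while those near 3.9 ppm indicate remaining ester.

The precedent is limited to piperidines and these amounts are provisional, so try a small portion first. If alkylation persists, raise the thiol charge and shorten the hold.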